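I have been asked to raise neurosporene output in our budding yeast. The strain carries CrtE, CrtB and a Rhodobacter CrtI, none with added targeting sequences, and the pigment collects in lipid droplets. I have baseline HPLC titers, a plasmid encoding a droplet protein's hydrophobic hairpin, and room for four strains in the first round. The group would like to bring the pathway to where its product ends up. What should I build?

The usual design puts all three enzymes on the droplet for channeling, but anchored proteins appear to compete for its limited surface. Even two helpful fusions can together give less than half the titer of the better one. Adding anchors cumulatively would also leave me unable to tell crowding from a damaged enzyme. I will start with one anchor per strain.

First I rank the substrates by preference for oil. Phytoene clearly wins, so CrtI leads. If it were close, I would calculate ΔG(transfer) = ΔG(solvation in triacylglycerol) − ΔG(solvation in water), correct for ionization at cytosolic pH, and take the most negative.

Orientation can change the gain, so I want both versions. I will remove one hairpin arm, keep the hinge with its proline and positive residues, and fuse at a terminus the enzyme tolerates. Hingeless fusions stay cytosolic.

My four strains are the parent, CrtI facing inward, CrtI facing the cytosol, and CrtE facing the cytosol. Turning CrtE inward could cut it off from its soluble substrates. CrtB can wait, since anchoring a middle enzyme can hurt. If I can make only one anchor, I will try it on each enzyme singly.

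Alongside HPLC, I will confirm localization by microscopy, then treat gentle lysates with proteinase K and blot. Exposed cargo should disappear and inward cargo should survive, though protection is indirect evidence.

Only fusions that help alone get combined, and each combination must be judged against the best single fusion as well as the parent. I will blot each protein alone and co-anchored. Falling abundance would suggest competition, especially if enlarging the droplets with oleic acid restores some titer.

The evidence covers few pathways, and my gain may be only about twofold. Labs also differ on whether co-anchoring costs anything, so that direct comparison will decide what I keep.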